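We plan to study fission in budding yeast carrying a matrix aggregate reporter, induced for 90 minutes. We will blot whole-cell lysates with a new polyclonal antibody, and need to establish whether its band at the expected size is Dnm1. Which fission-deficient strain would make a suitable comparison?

Best answer: Removing one component and reading a final signal is risky when another route can maintain that signal. Two proteases clip the protein annexin A2 to nearly the same size, for example, so blocking one leaves a band. Likewise, dnm1Δ cells form mitochondrial nets that concentrate aggregates and can hide a retention defect.

Those nets may well form in your cells. However, rearranging aggregates cannot produce Dnm1 without its gene, and your question concerns only the band's identity.

Use plain dnm1Δ. Induce it alongside wild type, load equal protein, and include a loading control. A band that disappears supports the identification, while one that persists shows that the antibody recognises something else.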